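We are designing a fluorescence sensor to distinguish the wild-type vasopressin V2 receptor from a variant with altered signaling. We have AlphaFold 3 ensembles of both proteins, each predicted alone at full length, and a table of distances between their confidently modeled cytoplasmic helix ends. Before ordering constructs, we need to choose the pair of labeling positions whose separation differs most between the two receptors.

Start from how each distance arises. All residues are predicted jointly, and the disordered C-terminal tail can land in the effector cavity, favoring spread helices even when its own confidence is poor.

Let f be the fraction of models with an inserted tail, d the mean distance without insertion, and b the extra separation in inserted models. The ensemble mean is d + fb. The difference between receptors is therefore (d₁ − d₂) + (f₁b₁ − f₂b₂).

Choosing the largest difference may thus select labels that report only the second term, a possible modeling artifact. Neither f nor b has an established value, so estimate both from your files. Deleting tail coordinates changes no helix distance, whereas deleting the tail from the input forces f to zero.

It follows that you should terminate both sequences at one position just past helix 8 and rerun 20 seeds of five models. Verify that helix 8 is intact and that a neighboring boundary agrees. Rank labeling pairs from these new distributions, and treat the sensor as a test of the predicted difference.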